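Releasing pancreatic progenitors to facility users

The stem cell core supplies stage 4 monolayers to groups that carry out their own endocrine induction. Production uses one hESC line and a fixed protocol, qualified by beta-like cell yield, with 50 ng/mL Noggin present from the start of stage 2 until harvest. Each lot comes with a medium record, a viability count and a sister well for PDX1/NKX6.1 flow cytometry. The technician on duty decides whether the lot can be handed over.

Use the standard two-marker count for these lots. It becomes unreliable when progenitors develop without BMP inhibition, because intestinal genes such as CDX2 can then be active in the very cells being counted. Our production medium supplies Noggin throughout that period, so routine release needs no additional marker.

1. Confirm that the medium record is complete. The qualification covers only lots made according to the protocol.
2. Dissociate the sister well and stain for PDX1 and NKX6.1 together. PDX1 alone also marks neighboring gut tissues, so both are needed.
3. Set gates using definitive endoderm. These cells lack both markers and reveal background staining.
4. Divide double-positive cells by all viable single cells. Excluding debris, dead cells and doublets keeps lots comparable.
5. Release the lot if this fraction and its viability meet the core's established ranges. Those ranges already reflect successful endocrine differentiation with this line and medium.
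6. Send the flow result and the usual induction schedule with the plates. Recipients need to continue on time for the qualification to apply.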